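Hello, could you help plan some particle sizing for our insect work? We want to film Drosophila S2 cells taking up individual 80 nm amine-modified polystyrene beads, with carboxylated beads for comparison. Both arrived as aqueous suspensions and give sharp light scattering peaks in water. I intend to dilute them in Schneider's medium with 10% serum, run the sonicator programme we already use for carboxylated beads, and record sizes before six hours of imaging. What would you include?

Include a sample that never enters the sonicator. A programme that suits carboxylated beads can drive amine-modified ones into clusters in serum-containing medium, and you might film those as single spots. The evidence is slim and comes from mammalian medium, so test it in Schneider's as follows.

On the first day, share each freshly diluted suspension between two vials. Run your programme on one and simply vortex the other. Measure them straight away, along with complete medium. Extra large peaks confined to the sonicated vial mean you should skip the programme. Poor results in both call for checking bead loading, medium and stock. Don't abandon the medium merely because the zeta potential approaches zero, since the beads may still be separate.

Next, repeat with independent dilutions and keep the least forceful handling that gives a dominant peak near bead size, with polydispersity around 0.2 or better. Confirm single beads by electron microscopy.

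On imaging days, mix the amine beads at the last moment. Size a spare aliquot after six hours at imaging temperature, because clusters can also develop slowly.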